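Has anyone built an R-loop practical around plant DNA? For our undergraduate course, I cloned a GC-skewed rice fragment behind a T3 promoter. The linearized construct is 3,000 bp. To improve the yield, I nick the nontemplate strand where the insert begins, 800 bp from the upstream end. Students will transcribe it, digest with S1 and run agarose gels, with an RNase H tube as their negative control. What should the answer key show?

The nick you added for yield gives the displaced strand a free end, and that could make your negative control the most heavily cut lane. Such a flap often pairs with itself, seemingly as hairpins, and is slow to rejoin its partner. When RNase H strips off the RNA, S1 finds unprotected template.

Your provisional key should show S1 alone mainly removing the slow R-loop smear. Both enzymes together should give an 800 bp band, diffuse products near 2,000–2,100 bp, and much uncut DNA. The diffuse products are the remaining 2,200 bp less a gap of roughly 100–200 nucleotides.

Rehearse it first, since support comes from a single region and your rice flap might fold weakly and reanneal. Check its predicted folding, ensure nearly complete nicking, and use little enough S1 to spare nicked, untranscribed DNA. Compare neither enzyme, each alone, and both added at once, including unnicked and untranscribed templates.

Use unnicked DNA to demonstrate duplex restoration, and loss of an S9.6 supershift to show that RNase H worked.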